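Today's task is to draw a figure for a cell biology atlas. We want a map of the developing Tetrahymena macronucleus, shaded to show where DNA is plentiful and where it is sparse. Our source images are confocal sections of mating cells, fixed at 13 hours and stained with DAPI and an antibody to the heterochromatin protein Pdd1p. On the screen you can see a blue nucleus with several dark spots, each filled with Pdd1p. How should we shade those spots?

Most of you would mark them as sparse, and you would probably have the map backward. Those same bodies light up intensely with an anti-DNA antibody, and fluorescence in situ hybridization, or FISH, shows germline-limited DNA collecting there. The best reading is that they concentrate DNA that binds DAPI poorly. Could we just pick another dye? Nobody knows the cause, so the next dye might mislead us too.

Before drawing, then, stain fresh cells with a sequence-independent antibody to double-stranded DNA, anti-Pdd1p from a different host, and DAPI. Trace the bodies using Pdd1p. Subtract background, and divide their mean brightness by that of the nucleoplasm. Expect more than one for the DNA antibody and less than one for DAPI.

The evidence is qualitative, so check it yourselves. DNase should erase the antibody signal, RNase should spare it, and FISH for an eliminated repeat should mark the bodies. Then shade from the antibody, with DAPI alongside. Label the scale "relative staining," because antibody binding also depends on access and DNA conformation.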